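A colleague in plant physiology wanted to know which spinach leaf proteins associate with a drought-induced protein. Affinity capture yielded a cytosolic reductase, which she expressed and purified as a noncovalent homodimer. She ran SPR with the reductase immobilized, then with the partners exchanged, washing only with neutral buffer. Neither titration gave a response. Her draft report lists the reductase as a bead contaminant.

The data show only that the assembled reductase does not bind. Leaf extract may contain unpaired subunits, and a bait that docks on their contact surface would miss the dimer in either arrangement.

Before calling it a contaminant, she should prepare a lightly activated, low-density reductase surface and note how much protein is attached. She should then apply 10 mM glycine for 30–60 seconds, using the gentlest effective pH between 3 and 2, and return to neutral buffer. The essential observation is a stable loss of half the attached signal, as expected when each dimer sheds its untethered subunit. Otherwise, another flat trace would settle nothing.

Next she should titrate the drought protein again from 0.05 to 25 µM, including an unrelated analyte and an unrelated acid-treated surface as controls. A rising response with blank controls supports monomer binding, although it says nothing certain about folding or function in leaves. No response on verified monomer supports rejection. How common this behavior is remains unknown, so her own chip must decide.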